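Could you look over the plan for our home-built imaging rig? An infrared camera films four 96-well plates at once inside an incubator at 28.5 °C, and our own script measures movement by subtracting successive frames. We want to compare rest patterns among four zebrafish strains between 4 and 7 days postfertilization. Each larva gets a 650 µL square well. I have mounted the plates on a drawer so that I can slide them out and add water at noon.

Keep the drawer shut and cover all four plates with optical adhesive film made for qPCR. Your noon additions would jostle the fish and reverse a whole day's salt accumulation in seconds. Sealed larvae of this age cope despite the restricted air supply, and reportedly sustain their behavior better, possibly because salinity holds steady. The gain has not been measured.

First, run one practice plate to see how many wells trap air, and increase your numbers accordingly. A shifting bubble changes pixels just as a swimming fish does, so those wells must be dropped.

For the experiment, spread every strain across all plates. Fill to the brim, dry the surfaces between wells, and smooth the film across, securing each well's edge. Log the bubbles. Tune your script's threshold on covered plates, comparing its calls with day and night video.

Then record without feeding or adding liquid, and watch temperature remotely. When you unload, check the animals and remove newly bubbled or leaky wells from the dataset. Confirm that your reference strain kept strong daytime activity to the end.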